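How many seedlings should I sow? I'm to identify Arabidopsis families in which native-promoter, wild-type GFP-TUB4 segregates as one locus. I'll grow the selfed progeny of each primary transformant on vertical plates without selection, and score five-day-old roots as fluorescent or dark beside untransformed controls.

A tagged subunit makes me pause, since tissues that fail to polymerise it give a misleading view of their filaments. That applies to this fusion, which labels shoot microtubules but is cytosolic in roots. Seeing root arrays would call for alanine in place of Thr166.

But the error needs a readout that depends on where the protein sits within the cell. Mine is presence or absence, and soluble GFP-TUB4 still fluoresces.

I'll sow about 100 per family, expecting roughly 25 dark seedlings for one locus and six for two unlinked loci, and test the counts against 3:1. Diffusely green roots count as positive, so this job needs no T166A version.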